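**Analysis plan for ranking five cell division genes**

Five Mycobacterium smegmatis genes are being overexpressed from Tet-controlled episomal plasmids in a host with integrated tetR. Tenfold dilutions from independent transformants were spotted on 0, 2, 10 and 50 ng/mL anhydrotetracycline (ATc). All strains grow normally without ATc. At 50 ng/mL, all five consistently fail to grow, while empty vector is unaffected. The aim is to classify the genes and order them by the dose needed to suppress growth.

Classify all five genes as inhibitory and rank them directly from the existing plates. For each, record the lowest ATc dose that reproducibly reduces growth against empty vector, allowing ties.

Incomplete release of TetR matters when a gene appears harmless on induction, since its protein may have stayed below the inhibitory level. Transformation into cells without TetR can then expose it. Here every gene already inhibits on induction, so there is no negative to overturn, and that additional assay would change no call. The ranking will apply to these constructs in this host.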